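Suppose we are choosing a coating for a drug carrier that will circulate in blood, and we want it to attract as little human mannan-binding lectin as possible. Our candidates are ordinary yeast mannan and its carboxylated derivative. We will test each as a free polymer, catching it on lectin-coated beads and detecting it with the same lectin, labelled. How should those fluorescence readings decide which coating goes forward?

One buffer cannot settle this choice. The carboxylated polymer gives less signal, but raise calcium chloride from 5 mM to 30 or 100 mM and its signal climbs, while native mannan's stays put. The gap shrinks without vanishing. Nobody has settled why, so don't take high calcium as the truer picture. Titrate both polymers below saturation at all three levels, keeping each level through capture, washes and detection, with separate blanks. Include physiological calcium too, where the gap still needs measuring. Report every curve, and choose your coating from the physiological ones.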